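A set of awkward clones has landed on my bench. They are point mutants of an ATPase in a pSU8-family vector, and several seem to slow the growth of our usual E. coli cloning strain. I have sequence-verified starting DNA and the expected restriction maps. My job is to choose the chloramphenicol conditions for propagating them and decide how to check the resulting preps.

Use about 10 µg/ml chloramphenicol in plates and broth, beginning with the transformation. I will go higher only if untransformed cells grow, and keep subculturing to a minimum.

Firm selection feels safer, but with a burdensome insert, 25–40 µg/ml can enrich plasmids that have picked up host IS10 just upstream of cat, probably because this improves resistance. I cannot exclude IS10 from our strain's listed genotype, and sequencing the insert would show nothing wrong.

For each mutant, I need a digest that releases the insert without cutting IS10. An intact insert beside a backbone 1.3 kb too long is the warning sign. I would confirm it by PCR and sequencing across the cat promoter, expecting IS10 between 9 bp repeats, then return to an unaffected clone at the low dose.

The dose advice rests on few constructs. To check mine, I can dilute cultures 1:1000 daily for six days at 10 and 40 µg/ml, comparing daily preps with the starting DNA and a stable plasmid.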